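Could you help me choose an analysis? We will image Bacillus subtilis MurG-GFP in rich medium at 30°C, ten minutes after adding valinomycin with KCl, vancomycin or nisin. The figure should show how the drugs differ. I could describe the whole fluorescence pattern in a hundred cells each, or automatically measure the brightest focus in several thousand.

The automatic option reduces each cell to its most prominent feature. When different disturbances all herd a marker into patches, that measurement keeps what they share and discards what separates them. Here all three drugs make large MurG foci, so thousands of cells could persuade you that an ionophore acts like a wall inhibitor.

Describe the whole pattern. Valinomycin clusters fluid membrane domains, probably through MreB, and MurG stays membrane-bound in large foci with small ones beside them. The lipid II binders differ in what remains: vancomycin removes the small foci, and nisin also sends MurG into the cytosol. Treat at an OD600 near 0.3, with doses that cut growth by 50–70% without lysis, and include a 300 mM KCl control to match the valinomycin medium. For each phase-dense cell, record large foci, small foci and cytosolic fluorescence separately.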